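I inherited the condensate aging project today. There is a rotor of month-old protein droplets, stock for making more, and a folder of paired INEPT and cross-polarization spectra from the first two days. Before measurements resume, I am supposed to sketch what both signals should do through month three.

Ordinarily I would extend the early INEPT dip downward, but that could get even the direction wrong. The protein left liquid may tumble faster, giving sharper, stronger peaks despite more solid. I need two sketches: cross-polarization appearing within hours and flattening, and INEPT dipping, then climbing possibly beyond that plateau. Findings vary across labs, so I will check by measuring proton and carbon T2 in new and aged droplets. Dividing areas by exp(−tH/T2H − tC/T2C), with my total transfer delays as tH and tC, should show whether motion explains any gain.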